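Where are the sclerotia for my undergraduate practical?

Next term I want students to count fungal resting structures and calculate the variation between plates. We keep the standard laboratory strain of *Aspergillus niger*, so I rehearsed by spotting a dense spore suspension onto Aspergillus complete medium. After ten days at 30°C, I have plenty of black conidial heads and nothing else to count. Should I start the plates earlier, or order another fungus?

Best answer: Your strain will probably do, but it needs a different plate. It makes almost no sclerotia on routine media, so extra waiting is a poor bet. The detergent Triton X-100 can bring them out around every colony in under a week.

Per litre, use 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100. The malt base matters, since putting the detergent into complete or minimal medium does not induce them. Pour a few plates without Triton so the class can see the contrast.

Replace the dense spot with 100 µL of a suspension at 250 conidia/mL, spread across a 9 cm plate to give about 25 colonies. Keep the plates at 30°C for six days. A dark incubator is reasonable, although darkness is not known to be necessary.

Have students search the colony edges under a stereomicroscope, total the sclerotia on well-separated colonies, and divide by the number of those colonies. Yields vary and there is no dependable figure to promise, so rehearse with the batch of medium you will use in class.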